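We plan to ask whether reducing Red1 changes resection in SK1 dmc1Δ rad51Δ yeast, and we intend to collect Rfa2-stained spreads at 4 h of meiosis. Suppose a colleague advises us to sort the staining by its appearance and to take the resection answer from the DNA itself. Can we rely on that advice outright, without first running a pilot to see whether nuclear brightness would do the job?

Yes. This is the very background in which the problem is established, and the advice follows from what goes into the signal.

Spo11 makes breaks, resection exposes single strands, and RPA coats them, giving Rfa2 foci and short tracks. The amount of resected DNA is roughly break number multiplied by mean tract length. These nuclei also contain large Rfa2 clumps in DAPI-poor regions, so after background subtraction:

Nuclear signal = signal in foci and tracks + signal in clumps.

Clumps are frequent in rad50S cells, whose breaks go unresected, so the second term does not require resection. Clumps also become more common as Red1 falls, so your experimental variable affects them. Their share of the total is unsettled, which leaves no fixed correction to apply. Even the first term mixes break number with tract length. Each quantity therefore needs its own measurement.

1. Co-stain spreads for Rfa2 and Zip1, with DAPI, and include a matched rad50S strain to show the staining that arises without resection.
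2. Score clumps apart from foci and tracks in at least 100 Zip1-positive nuclei per strain. Report the fraction of those nuclei with clumps.
3. Digest DNA from 0 h and your meiotic time points, and probe a Southern blot for the CCT6 hotspot. Resection smears the break band. Long tracts leave restriction sites single-stranded and uncuttable, which produces bands above the parental band.
4. Divide the signal in those upper bands by the whole lane signal, and subtract the same fraction at 0 h.
5. Measure break levels separately and read the blot against them, because a strain can make fewer breaks yet resect each further.

A pilot in which brightness happened to agree with the blot would not show that brightness measures resection. Skip it, and base the strain comparison on the blot and the break levels.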